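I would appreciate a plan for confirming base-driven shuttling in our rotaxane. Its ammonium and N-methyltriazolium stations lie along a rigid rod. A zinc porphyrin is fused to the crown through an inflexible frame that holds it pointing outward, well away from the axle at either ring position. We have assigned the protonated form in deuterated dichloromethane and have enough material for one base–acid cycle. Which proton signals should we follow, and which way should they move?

Most people would start by borrowing the shift pattern from an undecorated crown shuttle, and that is the right choice for your compound.

That comparison becomes misleading when a flexible tether lets the porphyrin reach the vacant triazolium. The protonated dication then probably folds and shields the methyl, which moves downfield when shuttling disrupts the contact. Your rod and outward-pointing frame keep those groups apart in both states, so there is no such contact to lose.

Record a fresh starting spectrum, then add base in portions until the signals stop changing. Expect N–CH₃ to move upfield as the crown shields it. Alongside that change, look for a large downfield movement of the triazolium C–H, a smaller downfield movement of any CH₂ next to the triazolium, and an upfield movement of the methylenes beside the ammonium.

Finally, add enough acid to reprotonate the amine and confirm that the original signals return. If these changes agree and reverse together, you can report normal shuttling without modeling folded conformers.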